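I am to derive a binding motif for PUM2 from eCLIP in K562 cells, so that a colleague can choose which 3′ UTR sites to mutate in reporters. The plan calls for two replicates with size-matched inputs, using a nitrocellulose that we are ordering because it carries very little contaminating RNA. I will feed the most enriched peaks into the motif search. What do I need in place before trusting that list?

The change of nitrocellulose is what catches my eye. Carrying little RNA of its own doesn't guarantee a clean lane, and such a product can show more background than its predecessor. On some membranes, K562 immunoprecipitates give labelled-RNA signal without any UV, typically about a tenth of the crosslinked level.

So I'll immunoprecipitate PUM2 from 20 million irradiated and 20 million unirradiated cells, ligate 500 pmol of pCp-biotin to each in place of the RNA adapter, run SDS-PAGE and transfer to the new product. Then I'll compare chemiluminescence across the region I intend to cut.

My motif depends on enrichment over input, which generally agrees between membranes despite this background. If the no-UV lane passes about a fifth of the crosslinked one, a rough guide only, I'll also make libraries on a lower-background product and ask whether enrichments and significant peaks match about as well as replicates do. If they match, or the lane is merely faint beside a clear crosslinked signal, I'll keep the membrane and run the motif search.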